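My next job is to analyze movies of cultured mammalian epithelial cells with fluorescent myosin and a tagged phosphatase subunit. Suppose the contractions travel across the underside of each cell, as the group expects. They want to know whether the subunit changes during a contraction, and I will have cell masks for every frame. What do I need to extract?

A quick average over each mask could have me reporting "no change" while missing a local pulse. That happens with myosin phosphatase in fly follicle cells, where the basal mean sits still as the patch oscillates. It's only a hunch that these traveling contractions hide something similar, but looking is cheap.

I'll move a small window along with the myosin, read both colors inside it, and lay those traces over the mask averages. If both show the same pulses, I'll keep the masks. If only the window does, I'll work from the window.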